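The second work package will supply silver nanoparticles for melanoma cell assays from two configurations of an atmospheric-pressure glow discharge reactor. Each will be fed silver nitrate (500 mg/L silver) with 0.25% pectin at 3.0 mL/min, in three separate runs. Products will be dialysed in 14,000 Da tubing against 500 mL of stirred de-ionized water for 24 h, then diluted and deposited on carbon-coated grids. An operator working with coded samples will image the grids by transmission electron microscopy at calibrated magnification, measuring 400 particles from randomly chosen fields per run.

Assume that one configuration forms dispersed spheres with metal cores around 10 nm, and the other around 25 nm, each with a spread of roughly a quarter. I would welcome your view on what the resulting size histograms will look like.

My first thought is whether the particles reaching the grid are still those that left the reactor, since silver can dissolve oxidatively during a day in aerated water. Diameter goes as the cube root of mass, however, so even shrinking a 10 nm core to 9 nm requires losing about 27% of its silver. For a concentrated, coated suspension against only 500 mL of water, I would expect a smaller loss than that, mostly affecting the very smallest particles.

Aggregation also seems unlikely to matter. Most of the pectin is too large to cross the membrane, and removing salt strengthens the repulsion between its charged chains. Particles may bunch together as the grid dries, but touching spheres can still be measured individually. They would have to fuse extensively to shift the peak.

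I also wonder whether the images would represent the cores fairly. Silver gives far stronger contrast than unstained pectin, so the coating will not inflate the diameters, and both sizes are easily resolved. Residual ionic silver could produce a few tiny specks on drying or under the beam, but after dialysis and dilution I doubt these would rival the main population.

So I expect two clearly distinct, single-peaked histograms that reflect the cores as made. One should centre near 10 nm with a standard deviation of about 2.5 nm, with most particles between 5 and 15 nm. The other should centre near 25 nm with a standard deviation of about 6 nm, with most between 13 and 38 nm. With identical bins, the second will look lower and broader. Both may tail slightly to the right, and they will overlap only a little, around 13 to 17 nm. Counting 400 particles gives standard errors of roughly 0.13 and 0.3 nm, so the difference should be obvious in every run.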